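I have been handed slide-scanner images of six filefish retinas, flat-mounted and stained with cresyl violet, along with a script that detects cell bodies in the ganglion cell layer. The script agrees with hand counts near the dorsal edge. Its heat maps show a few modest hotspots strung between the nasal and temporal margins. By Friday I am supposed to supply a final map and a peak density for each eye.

What does that dorsal check really tell me? It shows only that the script finds stained cells. Thick vitreous can cling hardest along the horizontal meridian and keep dye from the most crowded cells. My hotspots could be pieces of one streak, with a true peak two or three times higher. All six slides were prepared alike, so their agreement settles nothing.

I need the raw images first, with automatic contrast adjustment switched off. I will put tiles from the hotspots, the gaps and the periphery side by side. Dark, widely spaced cells mean that density really is low. Washed-out tiles get masked as missing, since no detection threshold will recover unstained cells.

If the mask crosses the likely streak, I will request another retina, cleared of vitreous without scraping and rechecked centrally before staining. I cannot prove the cause from heat maps, but hotspots that return in clean, evenly stained mounts would convince me they are real. Until I have confirmed the staining, I will send no peak values.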